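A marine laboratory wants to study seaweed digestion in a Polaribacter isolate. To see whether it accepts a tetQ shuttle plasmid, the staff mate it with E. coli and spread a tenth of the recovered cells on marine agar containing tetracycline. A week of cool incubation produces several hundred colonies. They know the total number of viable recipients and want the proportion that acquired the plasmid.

Let N be total viable recipients, p the fraction plated, f the transfer frequency, and b the chance that a plasmid-free recipient forms a colony anyway. For rare transfer, the count is

C ≈ pN(f + b).

Dividing by pN therefore gives f + b, and a large count is compatible with f = 0. In the related Flavobacterium psychrophilum, background alone can supply hundreds of colonies on tetracycline TYES by days 6–7. For this isolate, b must be measured.

Set f to zero by mating with a plasmid-free donor, holding cell numbers, plate batch and incubation constant. Read both matings daily. Similar counts mean f cannot be resolved, so the priority becomes shrinking b.

In F. psychrophilum, putting aac(6′)-aph(2″) in place of the tetQ coding sequence achieves this, giving transconjugants in 3–4 days on 10 µg/mL gentamicin. That evidence is narrow, so test this isolate's susceptibility on marine agar and repeat the control.

Finally, restreak random colonies beside the parent and extract plasmid. If a fraction q carries it, f = Cq/(pN).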